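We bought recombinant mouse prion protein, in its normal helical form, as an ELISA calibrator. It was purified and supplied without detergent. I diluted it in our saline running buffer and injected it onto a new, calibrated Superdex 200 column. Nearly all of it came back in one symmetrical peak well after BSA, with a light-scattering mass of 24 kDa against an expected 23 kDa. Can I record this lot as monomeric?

Yes, you can. Late elution becomes suspect when detergent-treated prion aggregates enter detergent-free buffer. They apparently cling to the resin until the sample's micelles free them, and the micelles can swamp the scattering signal. Labs report mixed results on this, so check any such preparations by sedimentation.

Your protein has never met detergent, so there are no micelles to carry it or distort its mass. Follow the usual routine: confirm that the mass is steady across the peak, divide it by the expected mass, and record the lot as monomeric, since 24/23 is essentially one.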